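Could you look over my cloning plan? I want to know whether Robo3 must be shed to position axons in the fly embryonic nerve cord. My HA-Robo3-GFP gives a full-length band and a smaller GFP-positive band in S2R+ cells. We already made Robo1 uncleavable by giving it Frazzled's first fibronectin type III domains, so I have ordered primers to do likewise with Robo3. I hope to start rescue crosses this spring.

Hold off on that construct. In culture, Robo3 carrying those domains is still cut normally, and it no longer detectably binds RPTP69d, which promotes its surface presentation. A failed rescue could therefore have nothing to do with shedding.

Find Robo3's own cut first. Blot lysate and medium for both tags, and size the deglycosylated fragments against truncations. Make several small deletions or substitutions there, preserving the fibronectin domains where you can and taking care near the membrane.

Then demand three things at expression matched to wild type. First, the GFP fragment divided by fragment plus full-length receptor must fall, along with HA in the medium. Second, both Slit and RPTP69d must co-immunoprecipitate. Third, coexpressed RPTP69d must raise surface-biotinylated receptor divided by input as it does for wild type.

Inject only constructs meeting all three, and confirm resistance in neural tissue. My warning rests on a single chimera in cells, and I have no validated replacement to offer. If you build yours anyway, blot it and test its binding alongside the others.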